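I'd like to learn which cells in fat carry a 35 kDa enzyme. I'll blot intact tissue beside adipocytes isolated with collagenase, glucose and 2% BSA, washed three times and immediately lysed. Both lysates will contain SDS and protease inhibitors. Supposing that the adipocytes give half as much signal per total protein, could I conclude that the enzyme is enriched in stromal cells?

Most people would ask about degradation in the lysate, but your SDS and inhibitors guard against that.

I'd look instead at dividing by a bulk quantity. Such quantities take in every contribution, wanted or otherwise. In biodegradation testing, for instance, lost dissolved carbon overstates what microbes consume, probably because fragments also cling to sludge and glass.

Only your isolated cells meet BSA, which the protein measurement will count as theirs. If it supplied half their measured protein, that alone would halve the signal, and you would assign the enzyme to the wrong cells.

So that result wouldn't establish enrichment. Albumin can remain after three extra washes, and cells destined for immediate lysis should be isolated entirely without it. Digest in BSA-free buffer with 0.05% collagenase I for 45–60 minutes at 37°C. Check your yield, since the evidence for no loss is sparse, and see whether the difference survives.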